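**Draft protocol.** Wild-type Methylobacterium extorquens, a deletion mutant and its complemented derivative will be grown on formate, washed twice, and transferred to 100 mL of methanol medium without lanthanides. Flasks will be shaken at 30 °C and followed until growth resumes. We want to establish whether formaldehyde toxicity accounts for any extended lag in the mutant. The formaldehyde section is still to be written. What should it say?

**Comments.** Reviewers often ask about secondary mutations, but your complemented strain covers that.

The missing section must choose between two connected compartments, only one of which your hypothesis is about. The outer one fills both when the inner one overflows and when it leaks, so the same reading can have different origins. Here, sampling only the medium would make a mutant that loses formaldehyde look like one burdened by it, and you would wrongly assign the gene a protective role.

A severalfold excess in the medium can accompany a long lag even when internal formaldehyde and survival are normal. Measure all three in every strain:

1. Inoculate near OD600 0.2, and sample every two to three hours, recording OD600 and plating for colonies.
2. Promptly pellet 5 mL at 16,000 × g. Remove all supernatant for Nash assays.
3. Resuspend in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl.
4. Bead-beat five times for one minute, icing for two minutes each time, and clear.
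5. Assay with Purpald and periodate at 550 nm against fresh standards, and express per cell volume.
6. Report support for toxicity only where internal excess coincides with declining viability.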